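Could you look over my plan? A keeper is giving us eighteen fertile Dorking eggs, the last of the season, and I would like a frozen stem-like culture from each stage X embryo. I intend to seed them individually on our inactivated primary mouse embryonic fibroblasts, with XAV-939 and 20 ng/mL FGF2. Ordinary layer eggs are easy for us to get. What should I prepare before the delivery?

Replace your primary fibroblasts with the STO line. With your present feeders, perhaps two of those eighteen embryos would give colonies, while the rest differentiate. With STO, most should succeed. Adding another inhibitor alone will not close that gap.

Give the STO two hours in 10 µg/mL mitomycin C, wash well, and freeze enough for passaging too. Thaw them into gelatin-coated 24-well plates the day before you open the eggs. Pipette each area pellucida apart and culture it with XAV-939 plus IWR-1. Cut FGF2 to 4 ng/mL, since your dose makes passaging harder. Feed every day, and after two or three days move the colonies to new STO using five to seven minutes of Accutase.

Practice on layer eggs to check the feeders and inhibitor doses, bearing in mind that performance across breeds is uncertain. Confirm SSEA-1 and pluripotency gene expression, freeze early, and test a thaw, because you will get only several passages. Please tell the keeper that these cells have not been shown to restore a flock.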